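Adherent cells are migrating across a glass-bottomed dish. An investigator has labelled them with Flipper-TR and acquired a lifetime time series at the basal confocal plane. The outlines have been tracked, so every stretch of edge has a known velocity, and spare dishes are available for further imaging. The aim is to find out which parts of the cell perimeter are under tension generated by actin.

Question 1. Why is edge lifetime minus central lifetime a misleading score?

Answer. It compares different kinds of membrane. The centre is adhered to glass, which shortens lifetime by about 0.25 ns, whereas the edge includes unattached membrane bending up through the optical slice. A high-lifetime rim 1–2 µm wide is therefore expected regardless of actin activity, even during retraction.

Question 2. How can the contribution of actin be isolated?

Answer. Treat a spare dish with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632 to arrest actin dynamics. Match cell shapes, preferably on micropatterns. Bin lifetime by distance d from the outline, out to 10 µm or more, and compute Δτ(d) = τ_untreated(d) − τ_arrested(d). Without this control, fit slopes only beyond 2 µm.

Question 3. Which profile identifies protrusive tension?

Answer. It is a roughly linear fall that continues past the rim for about 10 µm and disappears on arrest. Expect it at edges advancing faster than 0.2 µm/min, and sometimes at stationary edges that ruffle. Retracting edges should level off just inside the rim.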